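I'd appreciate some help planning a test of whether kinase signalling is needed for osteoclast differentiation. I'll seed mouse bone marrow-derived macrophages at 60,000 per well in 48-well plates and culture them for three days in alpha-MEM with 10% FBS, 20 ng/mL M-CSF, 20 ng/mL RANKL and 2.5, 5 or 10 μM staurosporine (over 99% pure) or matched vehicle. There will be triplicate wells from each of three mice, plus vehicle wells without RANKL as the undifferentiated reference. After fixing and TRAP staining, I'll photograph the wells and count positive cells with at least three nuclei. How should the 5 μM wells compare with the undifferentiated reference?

Staurosporine competes with ATP at a very wide range of protein kinases, inhibiting many at low nanomolar concentrations. These include kinases that keep cells alive, which is why about 1 μM for a few hours is a standard way to induce apoptosis. Marrow macrophages also depend on continuous kinase signalling from the M-CSF receptor for survival. At 5 μM for three days, essentially all of them should die, most within the first day and well before fusion would begin.

The 5 μM wells should therefore be nearly bare after fixing and washing, with perhaps some debris and shrunken remnants. The undifferentiated reference should contain a healthy layer of adherent, mostly mononuclear macrophages with little or no TRAP staining. Both will score about zero TRAP-positive cells with three or more nuclei, but the photographs will look very different. The matching counts would say nothing about a kinase requirement for differentiation, because the treated wells would have no living precursors. Expect the same at 2.5 and 10 μM.

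If you want to keep staurosporine, first run a three-day titration from roughly 0.1 to 100 nM in M-CSF alone, and use only doses that preserve cell number and viability. There may be little room between inhibition and killing. A more informative test would use a selective inhibitor of a pathway downstream of RANK, such as p38, again at a dose the cells tolerate.

In either case, count total nuclei and measure viability alongside TRAP, and check that vehicle plus RANKL gives plenty of osteoclasts, which may take four or five days. Fewer osteoclasts within a surviving macrophage layer is the result that would support your hypothesis.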